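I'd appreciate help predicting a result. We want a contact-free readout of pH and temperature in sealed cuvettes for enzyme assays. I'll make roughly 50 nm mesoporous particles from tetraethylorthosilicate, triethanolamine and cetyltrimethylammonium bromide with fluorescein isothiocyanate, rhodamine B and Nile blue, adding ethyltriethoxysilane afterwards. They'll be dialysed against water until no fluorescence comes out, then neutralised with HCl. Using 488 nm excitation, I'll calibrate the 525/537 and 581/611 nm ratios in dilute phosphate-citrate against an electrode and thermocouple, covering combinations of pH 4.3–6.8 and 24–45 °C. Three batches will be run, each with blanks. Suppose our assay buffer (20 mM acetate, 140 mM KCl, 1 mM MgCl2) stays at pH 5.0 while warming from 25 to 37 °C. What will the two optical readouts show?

The 525/537 nm ratio mainly follows the protonation of fluorescein, while 581/611 nm follows the thermal response of rhodamine B relative to the longer-wavelength emission. Warming can also affect fluorescein, and energy transfer couples the dyes, so either raw ratio may move. The calibration covers combinations of pH and temperature that bracket the assay, however, so solving the two ratios together accounts for this cross-talk.

The remaining question is the change from dilute phosphate-citrate to a buffer of roughly 0.16 M ionic strength. Pores accessible to protons may admit other ions, but potassium, magnesium, chloride and acetate are poor quenchers of these dyes at these concentrations. Salt can also shift fluorescein's apparent pKa by screening charge. A large shift would require a strongly charged environment, whereas silica is only weakly ionised at pH 5, retained surfactant is largely paired with its counter-charges, and the ethyl groups make the pores less hydrophilic. A rough allowance is 0.1 to 0.2 pH unit. Because the salt concentration stays fixed during warming, this should be a nearly constant offset and should not resemble a pH change.

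The calibrated pH readout should therefore stay essentially flat near 5.0, while the temperature readout rises from about 25 to 37 °C, roughly within a degree or two. The raw 581/611 ratio should fall as rhodamine B dims, with comparatively little change in 525/537. The starting reading, at known pH and temperature, will reveal any small buffer offset.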